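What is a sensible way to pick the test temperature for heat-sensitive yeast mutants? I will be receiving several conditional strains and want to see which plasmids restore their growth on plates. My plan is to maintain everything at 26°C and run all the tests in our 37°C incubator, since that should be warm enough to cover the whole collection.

Best answer: First see each mutant fail at the temperature you intend to use. Spot identical serial dilutions of mutant and parent on matched plates, and incubate for two days at measured temperatures of 35°C and 37°C.

Warmer is not automatically stricter. In budding yeast deleted for BOI1 and BOI2, some full-length BOI1 mutants carried on plasmids grow at 26°C, fail at 35°C and grow quite well at 37°C. Test those at 35°C. For your other strains, choose a temperature at which the mutant fails and its parent thrives.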